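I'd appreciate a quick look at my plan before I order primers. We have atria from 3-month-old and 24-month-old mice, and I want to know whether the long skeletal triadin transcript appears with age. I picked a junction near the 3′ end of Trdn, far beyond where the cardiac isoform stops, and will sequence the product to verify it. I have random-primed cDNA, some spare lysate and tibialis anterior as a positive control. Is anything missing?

You could end up reporting long triadin in atria that make almost none, and understating any rise with age. In mouse heart, the promoter of the antisense lncRNA Trdn-as also produces a sense RNA, which splices an unannotated exon onto the distal Trdn exons. Its amplicon would pass your sequencing check perfectly.

The essential change is to anchor the forward primer upstream of that promoter. Use the last shared sequence, near exon 8, with a reverse primer in the first skeletal-specific exons, near 9–10. Verify those landmarks in your annotation and leave out the cardiac terminal sequence. Insist on a spliced product, because antisense transcription extends to exon 8.

Keep your original pair for comparison, since the size of the bias is unmeasured. For both pairs, compute Q = E^(tibialis Cq − atrial Cq), where E is amplification per cycle. If the distal value is much higher, confirm internal initiation by 5′ RACE.

Compare ages using the upstream Q, normalized to stable reference genes. Finally, blot your lysate to distinguish TRISK95 from TRISK51, which shares the upstream junction.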